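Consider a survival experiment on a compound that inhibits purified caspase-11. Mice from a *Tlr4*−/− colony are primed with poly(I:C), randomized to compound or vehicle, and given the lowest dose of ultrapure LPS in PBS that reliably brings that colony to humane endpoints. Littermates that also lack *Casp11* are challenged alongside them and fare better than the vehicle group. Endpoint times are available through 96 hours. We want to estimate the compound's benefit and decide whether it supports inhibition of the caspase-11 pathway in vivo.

Start from how a survivor arises. Priming induces caspase-11, LPS reaching the cytosol activates it, and cleavage of gasdermin D contributes to shock. A compound can improve survival by interrupting this chain or any other process that death requires.

In wild-type mice given moderate LPS doses, TLR4 signaling can be one such process despite priming. As a simple model, write the hazard under treatment as h(t) = h₀(t) × a × b, where h₀ is the vehicle hazard, a is the drug's effect through the caspase-11 pathway, and b is its effect through TLR4. Survival reveals only the product. This is why wild-type studies need a challenge that also kills primed *Tlr4*−/− mice, followed by a drug test in that genotype.

These animals already lack TLR4, and they succumb on vehicle. The drug has no receptor to block, so b = 1 and the hazard ratio reduces to a, assuming no other targets. No further dose calibration is needed, and the ordinary analysis follows.

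1. Count each humane endpoint as an event, and censor survivors at 96 hours. That window covers the slower course expected without TLR4.

2. At each event time, let d be the number of events and n the number at risk in a group. Multiply successive values of (1 − d/n) to obtain its survival curve.

3. If treatment does nothing, the expected number of treated events at each time equals all events at that time multiplied by the treated share of those at risk. Sum observed minus expected, square the sum, and divide by its variance to obtain the log-rank statistic.

4. Estimate the hazard ratio and its confidence interval by Cox regression, checking that hazards are roughly proportional.

5. Compare the benefit with that of the double knockouts, which a selective inhibitor should at best match.

A ratio convincingly below one shows protection independent of TLR4. Together with the enzyme data it supports caspase-11 inhibition, although survival alone cannot exclude a downstream target.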